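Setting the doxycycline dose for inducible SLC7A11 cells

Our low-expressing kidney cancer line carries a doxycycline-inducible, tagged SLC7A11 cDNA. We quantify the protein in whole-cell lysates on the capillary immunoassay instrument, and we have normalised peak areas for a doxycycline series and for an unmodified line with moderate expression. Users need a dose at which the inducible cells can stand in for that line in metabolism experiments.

Choose the dose that reproduces the reference line's cystine uptake, and expect its peak to be larger than the reference peak. Introduced SLC7A11 tends to deliver less uptake for its abundance, even at moderate induction, probably because it competes with other transporters for SLC3A2 to reach the surface.

1. Include doses well beyond the one giving equal peak areas. The instrument also counts protein inside the cell, so equal peaks will probably leave you short of activity.
2. Measure [14C]cystine uptake in parental, induced and reference cells together, within the linear time range. Use unstressed cultures, because peroxide raises uptake and glutamate depletion lowers it.
3. Include erastin wells to confirm that the signal is specific.
4. Divide background-corrected counts per cell by the parental value, which puts all cultures on one scale.
5. Adopt the dose whose fold uptake matches the reference, even if its peak looks excessive, because the experiments depend on transport.

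The evidence comes from a few tagged lines and supports no fixed correction, so repeat these steps for each construct.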